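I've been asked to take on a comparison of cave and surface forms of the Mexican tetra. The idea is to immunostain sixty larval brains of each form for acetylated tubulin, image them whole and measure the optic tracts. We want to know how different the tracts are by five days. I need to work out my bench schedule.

Picking out 120 brains would be tedious. In zebrafish, trichloroacetic acid followed by collagenase can let whole brains swirl loose, so I'll audition that on ten spare tetras, covering both forms.

After anesthesia, they get 2% acid in PBS with 1% Triton X-100, overnight at 4°C. Next come washes and rocking in 1 mg/mL collagenase in PBS, which I'll rinse away once bodies loosen, or by 20 minutes. Then I'll swirl softly, count undamaged brains and stain them next to siblings I've dissected.

If enough emerge with equally measurable tracts, everyone goes through the digest. Otherwise, I'm booking the dissecting scope.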